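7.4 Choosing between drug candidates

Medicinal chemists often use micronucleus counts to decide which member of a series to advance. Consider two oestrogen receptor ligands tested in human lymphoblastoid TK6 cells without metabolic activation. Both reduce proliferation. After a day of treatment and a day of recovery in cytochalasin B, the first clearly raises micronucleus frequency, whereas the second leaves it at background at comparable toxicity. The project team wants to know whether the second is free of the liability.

The first ligand needs no longer test, but the second has yet to earn a negative. Oestradiol illustrates why: its micronuclei can go undetected after about 24 hours of treatment and emerge after 48. A day of treatment plus a day of recovery is therefore no replacement for two days of treatment. One proposed explanation is that a compound which delays division must remain present until the delayed cells pass through mitosis.

The second ligand is retested in cultures seeded the previous day at 100,000 cells/mL. Three schedules run simultaneously, each with its own controls.

| Washout | Cytochalasin B, 4.5 µg/mL | Harvest |
|---|---|---|
| Hour 4 | Hours 4–27 | Hour 27 |
| Hour 23 | Hours 23–46 | Hour 46 |
| Hour 48 | Hours 48–71 | Hour 71 |

The final row is the essential addition, while the first covers compounds that act best as a concentrated pulse. Recorded dilutions hold every culture below one million cells/mL.

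Toxicity is measured in duplicates that receive no cytochalasin B. After allowing for dilution, population doublings are log2(final count/initial count). The highest concentration on each schedule should leave treated cells with about half the control doublings. Concentrations cannot simply be copied between rows, because prolonged treatment sometimes requires less than a tenth as much.

The ligand is positive if any schedule produces a significant, concentration-related increase exceeding historical control limits at acceptable toxicity, ideally across three independent experiments. The exposure time accompanies the verdict. It is negative without activation only if every schedule is valid and negative. End-of-treatment p21 or cell cycle measurements then provide a check, with marked arrest raising doubts about timing without establishing genotoxicity.

Extrapolation from oestradiol is a precaution with little evidence behind it, and comparing the rows tests its relevance to the series. Any regulatory submission must justify treatment beyond 1.5–2 cell cycles.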